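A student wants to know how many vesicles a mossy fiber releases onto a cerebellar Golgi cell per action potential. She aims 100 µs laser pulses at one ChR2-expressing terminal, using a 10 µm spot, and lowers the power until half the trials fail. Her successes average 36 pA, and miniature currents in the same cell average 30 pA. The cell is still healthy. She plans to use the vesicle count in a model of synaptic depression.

**1. What is the usual calculation, and what is its flaw?**

Dividing the mean response, including failures, by the miniature amplitude gives (0.5 × 36)/30 = 0.6 vesicles. This assumes normal release. Near threshold, however, light may depolarize a terminal slowly and yield late, jittery, miniature-sized successes, around 40% of the unitary amplitude. Excluding failures cannot repair that.

**2. How should she obtain the numerator?**

She should raise pulse energy from subthreshold, with 80–100 trials per level and a detection window of at least 10 ms. After plotting failures, success amplitude, latency and jitter, she should choose the lowest energy where the first two plateau and timing is tight. The mean response there, including failures, divided by 30 pA estimates vesicles per spike, assuming linear summation.

**3. Could a larger response mean two fibers?**

Growth just above threshold does not establish that, although a step after the plateau is suspicious. The small spot provides isolation, so responses should vanish within about 10 µm as she moves it in 2 µm steps. Labs differ on the near-threshold effect, so she should check her own curves against electrical responses.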